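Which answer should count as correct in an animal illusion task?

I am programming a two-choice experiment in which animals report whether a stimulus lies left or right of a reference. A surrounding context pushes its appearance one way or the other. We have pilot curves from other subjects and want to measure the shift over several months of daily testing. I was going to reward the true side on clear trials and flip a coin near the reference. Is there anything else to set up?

Best answer: Change the reward rule so that it follows what the animal perceives. With your coin flip, errors on the remaining trials still fall mostly on one side, so counteracting the illusion pays. The measured effect can shrink substantially within a few dozen sessions. Always or never rewarding the ambiguous trials has the same weakness.

1. Train without the context until performance is stable and unbiased. Keep these neutral trials interleaved afterward, since a single curve cannot distinguish perception from response preference.

2. Fit every context c together using Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is the stimulus, λ the lapse rate, Φ the cumulative normal, S_c sensory noise, D a shared decision bias, and P_c the perceptual shift, which is zero on neutral trials.

3. Build Gaussian priors for each P_c from your pilots, allowing opposite contexts different magnitudes. Use a zero-centered Gaussian for D and gamma priors for S_c. Flat priors leave the boundary swinging for hundreds of trials.

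4. Begin each day with boundaries at the prior means. After all conditions have appeared once, update the posterior every trial.

5. Most importantly, reward "right" above the posterior mean of P_c and "left" below it. Leave D out, so side preferences remain costly. Center stimuli on each boundary if you can.

6. Refit the priors hierarchically between sessions, regressing P_c on your display settings. Their widths should reflect predictive uncertainty, including daily variation.

First verify that your code recovers known shifts from simulated reward learners, even with priors two standard deviations off. Later, watch for final daily estimates trending toward zero relative to a time-independent model.

You are assuming unbiased neutral perception, a common D, and estimation that outpaces the animal's learning. Compensation acquired earlier will look like perception. Animal evidence is thin, and stability alone does not establish accuracy.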